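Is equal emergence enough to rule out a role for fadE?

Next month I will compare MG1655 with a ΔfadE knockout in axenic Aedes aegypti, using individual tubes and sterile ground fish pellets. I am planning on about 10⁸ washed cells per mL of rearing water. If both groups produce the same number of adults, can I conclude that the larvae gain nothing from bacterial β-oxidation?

No. That many cells hides the ΔfadE defect. Start the same knockout sparsely and it trails wild type, with around a third to half of larvae not reaching adulthood.

Find a low dose at which MG1655 dependably supports development, trying 10³ CFU/mL first and plating to confirm delivery. Test both strains there and at your planned density, with uninoculated tubes as controls. Plate water and larvae too, since poor growth or colonization could also cost you adults. Add the low-dose tubes before drawing any conclusion about β-oxidation.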